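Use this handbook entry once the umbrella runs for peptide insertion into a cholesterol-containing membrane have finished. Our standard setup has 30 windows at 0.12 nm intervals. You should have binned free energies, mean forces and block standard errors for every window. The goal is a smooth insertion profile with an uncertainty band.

1. Build a joint value and derivative Gaussian process covariance K from w² exp[−(x−x′)²/(2ℓ²)], so both data types inform one curve.
2. Set C = K + blockdiag(σf²I, σd²I), plus jitter. **Infer both the histogram noise σf and the force noise σd.** Block errors omit kernel mismatch, so fixing noise there can collapse ℓ and ruin the profile.
3. Give all four parameters broad lognormal priors, so noise can comfortably exceed sampling error.
4. Remove arbitrary window offsets using P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹. H assigns histogram values to windows and is zero for forces.
5. Score observations y by ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ] plus log priors, which rewards predicting omitted points.
6. Sample four No-U-Turn chains until R̂ is below 1.01 and effective sample sizes exceed 200, because optimizing ignores parameter uncertainty.
7. Average the profiles, adding the covariance of their means to their average conditional covariance to retain that uncertainty.
8. Check for multiple modes or ℓ far below the spacing, and compare with well-sampled weighted histogram results. This procedure is lightly tested, and its bands tend to run narrow.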